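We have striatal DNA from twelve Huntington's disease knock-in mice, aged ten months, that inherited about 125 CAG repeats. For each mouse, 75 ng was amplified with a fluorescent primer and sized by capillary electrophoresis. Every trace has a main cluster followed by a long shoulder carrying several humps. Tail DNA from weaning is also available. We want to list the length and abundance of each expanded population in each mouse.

Start with how a hump forms. The tube receives N copies of the repeat, here about 10,000. A fraction f belongs to one length class, and each copy has a probability e of amplifying early enough to matter. The number founding that hump is approximately Poisson, with mean Nef and standard deviation √(Nef). Its coefficient of variation is therefore 1/√(Nef).

For f = 0.04, this is 5% if every copy amplifies, but 50% if one in a hundred does. Later cycles copy that accident, and early slippage may also shift the product. This explanation is unproven and the direct evidence is thin, but humps can change height and position between PCRs at this input. The procedure follows from that.

1. DNA mass does not reveal e, so measure the scatter with about eight independent PCRs on a few samples. Reinject one product to isolate instrument noise.
2. Each tube draws its own founders, so every mouse needs separate PCRs, with three to five as a starting point. A mean has standard error s/√n, so reaching a target d from a pilot standard deviation s requires n = (s/d)².
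3. Even one template produces stutter, so take the inherited length and baseline width from tail DNA, expecting a standard deviation near two repeats.
4. Yield varies, so normalize each trace to its total area. Fit Gaussians to the envelope until about 98% is explained.
5. Real populations should recur, so match components across reactions within a tolerance well below their spacing. Report mean position, height and area, their standard deviations, and how many reactions showed each.
6. Flag components that come and go or vanish on averaging. If few remain, report the averaged distribution and expanded fraction.

The formula also supplies a check. Tripling N should leave real peaks in place while chance humps move or flatten. Averaging cannot remove the bias against longer alleles, so check areas with known mixtures of two lengths.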